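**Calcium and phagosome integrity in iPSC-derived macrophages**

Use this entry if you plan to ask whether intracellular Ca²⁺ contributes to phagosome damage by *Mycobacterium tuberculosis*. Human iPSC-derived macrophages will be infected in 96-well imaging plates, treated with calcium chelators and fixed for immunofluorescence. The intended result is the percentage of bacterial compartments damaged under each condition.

1. **Infect at MOI 2 for 2 hours, including ΔRD1 wells.** This strain provides a damage-deficient baseline.
2. **Add 50 μM BAPTA-AM, 50 μM EGTA-AM or no chelator, and fix at 2.5 hours post-infection.** Of the two chelators, only BAPTA-AM shuts down the rapid Ca²⁺ signal at the phagosome.
3. **Immunostain every well for both galectin-3 and galectin-8.** The customary galectin-8 stain alone would mislead you, because BAPTA-AM stops its recruitment even though damage continues.
4. **Score damage from galectin-3 across the whole plate.** This step matters most. Galectin-3 still reaches damaged phagosomes under BAPTA-AM, so divide all galectin-3-positive bacterial compartments, with or without galectin-8, by total bacterial compartments.
5. **Call the result detected damage.** Galectin-3 leaves some damaged phagosomes unlabelled, and extra labelling is not proven to mean extra leakage.
6. **Keep galectin-8 in its own column.** A combined score would fall under BAPTA-AM even with no protection. Record galectin-8 as a Ca²⁺-dependent response, and draw your damage conclusion from step 4.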